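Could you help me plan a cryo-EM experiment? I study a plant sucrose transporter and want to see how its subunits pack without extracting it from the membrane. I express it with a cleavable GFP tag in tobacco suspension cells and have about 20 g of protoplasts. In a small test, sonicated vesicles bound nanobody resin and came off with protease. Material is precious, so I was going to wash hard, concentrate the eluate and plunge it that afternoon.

Put a size-exclusion run between elution and freezing, and use the void peak. Even after hard washing, vesicle eluates can give images too noisy to analyse. Stray proteins, protease and small fragments are the probable cause, and your concentrator will enrich any above its cutoff. A column delays them while the vesicles pass through first, which can make contrast and distribution much better.

Work at 4 °C in 50 mM HEPES pH 7.4 with 300 mM KCl.

1. Sonicate, spin at 12,000g for 15 minutes, and filter the supernatant at 0.8 µm. Pass it through 10 ml of Q-Sepharose and check that your transporter is in the flowthrough.
2. Bind that flowthrough to your resin. You can include 0.5 mM fluorinated fos-choline-8, well below its critical micelle concentration of about 3 mM. Wash extensively and cleave.
3. Save a little eluate. Take the rest to 0.5 ml in a 100 kDa regenerated-cellulose filter, then spin at 10,000g for 2 minutes.
4. Run it on Superose 6 Increase 10/300 in elution buffer and pool the void, normally at 8.5–9 ml. If the yield disappoints, check later fractions for tiny vesicles.
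5. Concentrate to about 30 µl in a 0.5 ml, 100 kDa filter, place on ice, and go straight to freezing.
6. Glow-discharge R1.2/1.3 holey carbon grids for 30 seconds at 15 mA, trying them with and without ultrathin carbon.
7. Apply 2.5 µl at 4 °C and 100% humidity, wait 5 seconds, blot for 2–5 seconds, and plunge into liquid ethane. Screen for the best combination.

These are working settings, the evidence is thin, and I cannot predict your losses with plant membranes. Freeze the saved eluate at matching vesicle concentration, then compare contrast, distribution and two-dimensional classes in similarly thick ice. Skip the column in future only if that sample does just as well. A towering void peak cannot settle the question, because scattering exaggerates the vesicles' absorbance.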